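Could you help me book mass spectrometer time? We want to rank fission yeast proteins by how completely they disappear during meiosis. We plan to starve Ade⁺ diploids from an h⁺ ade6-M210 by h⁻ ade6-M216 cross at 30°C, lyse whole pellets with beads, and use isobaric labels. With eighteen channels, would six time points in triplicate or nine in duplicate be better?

Either design assumes that everything in the pellet is following one programme, although your selection guarantees only a pair of complementing genes. When some cells sit out a process, their contents leave a steady background that looks like incomplete change in all cells. Repetition just measures that background more precisely.

Diploids made your way include cells that express only one mating type, and others that mate, probably because mat1 keeps switching. I would expect these to retain proteins that meiotic cells destroy, so complete degradation could be ranked as partial. Their proportion is too poorly known to subtract.

Rebuild the strain before booking. Use prototrophic mat1-P and mat1-M parents that both carry the nonswitching H1Δ17 deletion, with natMX beside one allele and hphMX beside the other. Mate on malt extract and select on both antibiotics the following day. Pilot a fresh colony by flow cytometry and microscopy, looking for sporulation within 24 hours without mating. Since tight synchrony still isn't assured, closely spaced samples may add little. Let the pilot place six time points, and take your triplicates from three separate double-resistant colonies.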